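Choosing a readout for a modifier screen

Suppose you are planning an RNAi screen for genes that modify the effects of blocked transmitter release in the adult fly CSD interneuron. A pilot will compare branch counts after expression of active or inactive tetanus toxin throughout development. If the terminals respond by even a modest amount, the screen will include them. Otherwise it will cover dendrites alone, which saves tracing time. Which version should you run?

Pilot counts come from neurons that have grown while expressing one protein or the other, so each group reflects its own transgene and stock. The inactive toxin can slightly alter branching in this neuron, although the evidence is thin and the cause unknown. If it shifts terminals the same way as the active toxin, the pilot could lead you to discard a useful readout.

1. Write down the smallest terminal change worth screening, so that you can judge a null result.
2. Cross the same driver and reporter to obtain reporter-only, inactive-toxin and active-toxin flies. The one extra cross distinguishes "neither changed" from "both changed" and is the most important step.
3. Rear the groups together and score them blind, to keep conditions and expectations out of the comparison.
4. Count dendritic and terminal branch points separately in singly labeled neurons. Active toxin can move them in opposite directions.
5. Calculate active minus reporter-only, inactive minus reporter-only, and active minus inactive, each with a confidence interval. These give the total change, the control's shift, and what intact toxin adds.
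6. Use the inactive control alone in later work only if its interval excludes every shift that matters. That clearance covers just this neuron, driver and readout.
7. If the control shifts, examine reporter brightness, a backcrossed stock and an unrelated transgene before blaming residual activity. Do not apply a correction.
8. Before attributing the phenotype to lost activity, also silence the neuron with UAS-EGFP-Kir2.1. It reproduces the dendritic overgrowth but reduces terminal branching less than the toxin does.
9. Choose the screen. Include terminals if active toxin changes them enough relative to reporter-only flies, retaining both controls unless step 6 allows otherwise. Screen dendrites alone if both active-toxin intervals exclude a worthwhile terminal change. If the intervals are too wide to tell, score more neurons first.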